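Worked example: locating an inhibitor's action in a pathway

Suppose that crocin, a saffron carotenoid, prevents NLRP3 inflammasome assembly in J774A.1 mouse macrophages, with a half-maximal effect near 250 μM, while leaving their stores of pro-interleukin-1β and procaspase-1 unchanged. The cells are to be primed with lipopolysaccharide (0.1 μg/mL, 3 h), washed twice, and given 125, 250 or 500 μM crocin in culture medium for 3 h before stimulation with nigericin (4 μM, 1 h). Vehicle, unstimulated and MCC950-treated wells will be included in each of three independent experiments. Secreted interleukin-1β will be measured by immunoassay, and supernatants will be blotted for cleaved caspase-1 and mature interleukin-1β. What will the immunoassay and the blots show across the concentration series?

Priming is complete before crocin is added, so all primed wells begin with the same precursors. Nigericin then triggers NLRP3 assembly, which activates caspase-1 and allows interleukin-1β to be cleaved and released. Blocking assembly reduces both cleavage products together.

Could 500 μM crocin lower release simply by killing cells? It would have to destroy a large share of them within four hours. That is unlikely for this water-soluble, sugar-bearing carotenoid, and such losses would deplete the precursor stores, which here are unchanged. Toxicity therefore does not alter the prediction.

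The immunoassay will show little interleukin-1β in unstimulated wells, strong release with nigericin plus vehicle, and near-baseline release with MCC950. Assuming a simple inhibition curve, crocin will leave roughly two-thirds of the vehicle signal at 125 μM, half at 250 μM and one-third at 500 μM. On the blots, cleaved caspase-1 (about 20 kDa) and mature interleukin-1β (17 kDa) will fade in parallel as the concentration rises, remaining detectable at the highest dose.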